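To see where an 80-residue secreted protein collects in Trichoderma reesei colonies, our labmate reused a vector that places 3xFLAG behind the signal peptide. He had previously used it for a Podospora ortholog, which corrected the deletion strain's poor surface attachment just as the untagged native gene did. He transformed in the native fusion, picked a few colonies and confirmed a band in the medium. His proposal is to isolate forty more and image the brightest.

The proposal lacks a test of whether this particular fusion works. A band in the medium establishes secretion, which an inactive protein can also achieve. The Podospora construct cannot supply the missing evidence, since proteins that substitute for each other may differ in charge, terminal structure or processing enough for one tag to disable only one of them.

He should postpone the forty isolates and quantify attachment in those he has, with wild type, the deletion and the untagged complement in the same assay. Meanwhile, he should prepare for zero rescue by cloning a smaller tag and an alternative position. If several isolates secrete protein of the correct size and still attach poorly, the construct needs replacing. There is too little evidence to predict which design will survive, so each needs the assay.

The functional Podospora fusion should be maintained throughout. It can provide the images, clearly described as a surrogate, if the native designs fail. Whichever he images, he should compare it with western blots of untagged native protein in fractionated cultures, using compartment markers and a control for burst hyphae.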